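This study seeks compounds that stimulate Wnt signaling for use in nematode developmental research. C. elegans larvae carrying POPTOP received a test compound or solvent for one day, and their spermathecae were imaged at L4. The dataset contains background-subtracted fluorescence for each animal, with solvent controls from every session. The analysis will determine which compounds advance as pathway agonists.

Treated/solvent ratios will be reported only as reporter changes. Here POPTOP can rise with nuclear POP-1, so a compound blocking the activator LIT-1 could resemble an agonist. Classification will require gonadal GFP::POP-1 imaging plus seam cell counts after exposure spanning the larval divisions. Brightening with excess nuclear POP-1 and fewer than 16 cells per side will suggest weakened signaling, although seam evidence is indirect. Uncorroborated compounds will remain unclassified. Because findings differ among laboratories, we will first check which way reducing lit-1 function moves our signal.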